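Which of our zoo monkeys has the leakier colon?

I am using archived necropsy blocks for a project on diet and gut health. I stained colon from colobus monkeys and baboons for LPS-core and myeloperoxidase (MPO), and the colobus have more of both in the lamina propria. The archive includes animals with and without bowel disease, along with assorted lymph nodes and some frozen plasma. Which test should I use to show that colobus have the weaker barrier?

Best answer: No test on those two stains can show that, because they also reflect uptake, retention and resident cells. Healthy African green monkeys, for example, carry more colonic LPS and MPO than healthy rhesus despite an intact lining. Whether colobus do likewise is something you must check.

Start by using the animals without bowel disease to set a separate baseline for each species and tissue. Average 100 × positive area / tissue area over 9–12 fields at 200× per animal, mixing the species within staining runs. Judge sick animals against the spread of their own species.

Next, stain claudin-3, trace three or four stitched stretches of epithelium at 100×, and calculate 100 × damaged length / total length. Add an anti-E. coli stain, and look for both microbial markers in a distant node, such as the axillary. Cross-check with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

If the colobus have continuous epithelium and clean nodes, report local containment. Barrier failure requires staining above baseline, breaks and spread beyond the gut.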